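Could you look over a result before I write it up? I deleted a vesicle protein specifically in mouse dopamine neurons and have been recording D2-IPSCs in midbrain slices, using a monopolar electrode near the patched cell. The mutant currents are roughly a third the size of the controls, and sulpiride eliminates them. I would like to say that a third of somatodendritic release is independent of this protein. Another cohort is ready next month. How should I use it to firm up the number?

Reporting a third would probably credit dopamine neurons with current they did not produce. Your electrode also excites norepinephrine axons, and what they release activates D2 receptors. Your deletion leaves them working, so an input that is modest in controls could account for around half of the mutant response. Neither sulpiride nor normalizing to an agonist separates the sources, because they share receptors.

Spend the cohort on suppressing that input in both genotypes, with one cell per slice.

1. Include AMPA, NMDA, GABA-A and GABA-B blockers, and allow at least five minutes after break-in.
2. Deliver the same train every minute, such as five pulses at 40 Hz and 250 µA. Call the mean of three stable peaks B.
3. Add 1 µM UK14,304 for about eight minutes to engage the axons' inhibitory α2 autoreceptors. Call the mean of three steady peaks U. This is the measurement your conclusion depends on.
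4. Move to 1 µM idazoxan, an α2 antagonist, for another eight minutes and average three peaks. Look for a return toward B, since otherwise the drop could be rundown.
5. Average within each mouse and then across mice. Report 100 × mean U(mutant) / mean U(control) beside the baseline ratio, resampling mice for bootstrap intervals.
6. Work out B − U and (B − U)/B for every cell. A spared input predicts similar losses in picoamperes but a bigger proportional loss in mutants. Matching proportions would point toward rundown or an effect on dopamine neurons themselves.
7. Separately, compare responses to 1 and 10 µM dopamine, divided by capacitance, to check postsynaptic sensitivity. Verify that tetrodotoxin, like sulpiride, removes the residual IPSC.

Word your claim as drug-resistant D2 transmission, which may not track release linearly. The source is identified only by pharmacology, inhibition may be incomplete, and those axons might release dopamine or norepinephrine. I would also drop "independent of this protein," since some protein may linger after deletion.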